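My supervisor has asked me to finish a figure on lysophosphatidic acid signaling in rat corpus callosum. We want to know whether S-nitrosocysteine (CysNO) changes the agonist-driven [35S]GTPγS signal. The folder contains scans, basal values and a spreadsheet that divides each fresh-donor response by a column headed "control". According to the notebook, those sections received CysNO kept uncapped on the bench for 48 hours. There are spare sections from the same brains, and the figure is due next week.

A solution that has lost its CysNO can still strongly affect these measurements. After a couple of days in air and room light, it can leave almost no receptor-stimulated binding. My spreadsheet may therefore be dividing by something close to zero, which could turn a real reduction into an apparent increase.

I cannot repair that from these scans, so I will use the spare sections. I will age another batch identically and run it beside fresh donor, pH-matched vehicle and no treatment. The calculation becomes 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

One receptor will not distinguish selective from general inhibition. I will add muscarinic and adenosine A1 agonists, expecting fresh donor to enhance the first response and mostly spare the second. If aged material flattens everything, the old column goes. I should not presume that outcome, because the evidence is sparse and the active species unknown.

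Before attributing anything to S-nitrosylation, I also want reversal with 1 mM dithiothreitol during labeling and a matching effect from fresh S-nitrosoglutathione.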